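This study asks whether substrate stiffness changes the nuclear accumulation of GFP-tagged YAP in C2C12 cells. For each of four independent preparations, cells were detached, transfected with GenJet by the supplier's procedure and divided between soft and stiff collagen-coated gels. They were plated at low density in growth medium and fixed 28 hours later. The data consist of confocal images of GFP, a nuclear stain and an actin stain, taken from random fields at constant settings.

All four preparations will enter the analysis as collected. Suspension transfection with GenJet is a concern when the endpoint requires C2C12 myotubes, since poor differentiation then limits expression. These cultures were fixed as sparse myoblasts after 28 hours in growth medium. The endpoint involves no fusion, and the supplier's procedure is therefore retained.

Nuclei will be outlined from the nuclear stain and cell boundaries from actin, with the analyst blinded to gel type. Cells will be included when their GFP signal is clearly above background and unsaturated. Dividing cells, touching cells and cells cut by the image edge will be excluded. Roundness alone will not justify exclusion, because soft gels normally limit spreading.

For each cell, the outcome will be mean nuclear GFP intensity divided by mean cytoplasmic intensity, both corrected for background. Log ratios will be averaged for each gel type within each preparation. A paired t test across preparations will compare soft with stiff gels, and the effect will be reported as a fold change with its 95% confidence interval.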